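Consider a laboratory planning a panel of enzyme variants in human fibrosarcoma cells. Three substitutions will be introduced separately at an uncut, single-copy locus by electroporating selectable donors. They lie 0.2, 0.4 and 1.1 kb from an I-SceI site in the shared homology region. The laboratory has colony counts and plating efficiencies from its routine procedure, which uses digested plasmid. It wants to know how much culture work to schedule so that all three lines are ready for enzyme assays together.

Two substitutions sit close to the cut, and every donor enters the cell already linear. Both features undermine a schedule based on resistant colonies alone. Edits within a few hundred bases of the cut are lost from most targeted clones. Pre-cutting can also lower integration to about a third and make targeted clones very hard to recover.

The laboratory should rebuild the first two donors with cuts about 1 kb from their edits, preserving homology on each side. All three should be delivered circular, together with a source of nuclear-localized I-SceI.

The workload for each variant then follows from this formula:

Dishes = clones wanted / (integration frequency × viable cells per dish × targeted fraction × retention fraction).

Assuming 0.001, 100,000, 0.001 and 0.5, respectively, an expected yield of three clones requires 60 dishes, or 180 for the panel. These assumptions have limited support, so a pilot should compare donor forms at equal total DNA, and early clones should be sequenced to check retention. The schedule must also cover junction testing, backbone counterselection and resequencing.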